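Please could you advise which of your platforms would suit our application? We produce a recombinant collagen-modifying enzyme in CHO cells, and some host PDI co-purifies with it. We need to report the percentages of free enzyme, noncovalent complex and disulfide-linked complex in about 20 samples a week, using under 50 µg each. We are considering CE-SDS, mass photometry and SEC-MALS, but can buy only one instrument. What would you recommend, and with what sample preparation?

I'd recommend mass photometry, which takes minutes and under 1 µg per sample. CE-SDS destroys noncovalent complexes, while SEC-MALS needs more material and may not resolve them.

All three can badly underestimate linkage, because PDI's resolving cysteine may be buried, escape even extra NEM, and break the bond during unfolding.

Split each sample. Measure one portion natively at 10 to 20 nM for total complex, after 20 mM NEM for 15 minutes. Acid-quench the other, denature in about 5 M urea with 50 mM NEM at pH 6.5, then dilute at least tenfold and measure immediately. Surviving complex is disulfide-linked, which a DTT control confirms.

Trapping may remain incomplete, so report linked complex as a minimum and the difference as "noncovalent or labile", as percentages of enzyme-containing particles, excluding free PDI. If possible, cross-check by coexpressing resolving-cysteine PDI mutants, though these can overstate linkage.

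Weak complexes can dissociate on dilution, and species below a few percent are difficult to quantify, so request a demonstration with a dilution series. If dissociation is substantial, choose SEC-MALS with native and denaturing runs.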